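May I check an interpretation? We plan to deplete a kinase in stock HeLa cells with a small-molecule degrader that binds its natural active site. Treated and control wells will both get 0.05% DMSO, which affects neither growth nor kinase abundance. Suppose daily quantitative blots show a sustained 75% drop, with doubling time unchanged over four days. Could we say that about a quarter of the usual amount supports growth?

Many would ask whether the protein rebounds as the compound decays, but your daily blots cover that. What I would examine is the step from "a quarter of the control" to "a quarter of usual". It fails when making a system controllable also changes its resting state. In malaria parasites, for instance, inserting an HA-glmS knockdown cassette can itself raise expression, so an impressive reduction may end close to wild type.

That problem requires a modification already present in the reference cells. Your degrader recognises the kinase as the cells naturally make it, and nothing has been inserted. The control wells therefore already hold the parental level.

Go ahead with the planned comparison. Normalise the bands for loading, divide treated by vehicle, and report that roughly a quarter of the usual kinase level sustains proliferation in these cells over four days.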